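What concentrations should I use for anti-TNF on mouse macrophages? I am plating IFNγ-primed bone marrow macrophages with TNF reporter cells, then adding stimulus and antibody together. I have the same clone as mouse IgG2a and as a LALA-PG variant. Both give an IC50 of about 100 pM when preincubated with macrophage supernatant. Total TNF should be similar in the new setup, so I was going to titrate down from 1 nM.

Start nearer 200 nM, with twelve threefold dilutions. Matching total TNF does not match the challenge, because cytokine continually released next to reporters appears harder to block than preincubated cytokine. Allow for a LALA-PG IC50 around 1 nM, which is your proposed top dose. IgG2a binds mouse CD64 and may offset the penalty by catching TNF at its source, so plan for it to stay around 100 pM without improving. This extrapolates from limited evidence on human IL-23. Run preincubated curves in parallel and compare each antibody with its own baseline.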